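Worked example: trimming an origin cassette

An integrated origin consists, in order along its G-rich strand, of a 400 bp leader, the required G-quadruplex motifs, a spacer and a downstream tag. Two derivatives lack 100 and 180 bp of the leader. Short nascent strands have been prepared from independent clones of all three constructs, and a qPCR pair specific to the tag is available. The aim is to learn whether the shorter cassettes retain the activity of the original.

Moving the amplicon by 100 or 180 bp to compensate for these deletions would create an error, because it would sample each origin at a different point on its nascent strand peak.

Compensation is needed when DNA is added or removed between the motifs and the amplicon. In that situation, limited evidence indicates that a shift of under 200 bp can change the signal about twofold, and a shared pair can flatter a shortened origin. The leader, however, lies upstream of the motifs. The interval from the last required G4 to the tag is identical in all three constructs, so the existing pair already measures them at one distance.

Use that pair throughout. Calibrate it on genomic DNA from each line, and express enrichment relative to a strong endogenous origin in the same preparation, accounting for copy number. Measure background about 5 kb away, and compare each derivative with the parent using at least two clones. Provided that initiation stays at the motifs, similar enrichment indicates that the trimmed cassette retains its activity.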